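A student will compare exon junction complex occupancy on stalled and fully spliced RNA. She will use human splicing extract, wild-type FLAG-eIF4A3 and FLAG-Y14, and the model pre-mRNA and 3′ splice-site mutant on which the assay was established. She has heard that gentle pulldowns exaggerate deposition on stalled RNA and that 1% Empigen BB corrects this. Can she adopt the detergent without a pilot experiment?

**1. Does she need a pilot?**

No, she can adopt it directly. With these baits and substrates, Empigen removes eIF4A3's recovery of stalled RNA lacking a deposition site, a signal that mild buffer retains. Both baits still recover spliced mRNA and stalled RNA bearing the site.

**2. Won't Y14 fall off unless she crosslinks?**

Y14 stays attached, although it reaches RNA through eIF4A3, and UV changes little. Stable binding requires MAGOH–Y14 to lock ATP-bound eIF4A3 onto RNA, and that same lock is the likeliest reason the complex tolerates the detergent.

**3. What should she do at the bench?**

She should have each bait present during splicing and keep the routine controls, namely tag-only extract and a stalled RNA with a 15-nucleotide first exon. Since the stalling mutation can reduce first-step splicing, she should compare recoveries instead of raw bands. With each whole pulldown beside 12% of its input, recovery is (pulldown − tag-only background) ÷ input signal × 0.12. She should go ahead without crosslinking, using 1% Empigen for binding and every wash.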